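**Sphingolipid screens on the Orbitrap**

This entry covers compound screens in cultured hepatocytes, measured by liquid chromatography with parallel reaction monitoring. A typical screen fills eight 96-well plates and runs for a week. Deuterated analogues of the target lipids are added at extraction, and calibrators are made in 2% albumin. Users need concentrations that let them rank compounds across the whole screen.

1. Include a full calibration series on each plate, at regular intervals. Area ratios can drift over days, even with co-eluting deuterated analogues.
2. Fit each series separately, weighting by 1/concentration, because a combined fit leaves drift uncorrected.
3. Calculate each well as (ratio − intercept)/slope using the acceptable curve nearest in time. Otherwise, a 20% slope change shifts results by about 20% and can reorder hits.
4. Chart slopes and six pooled controls per plate against time. Drift is poorly understood, so confirm that corrected controls show neither trends nor steps.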